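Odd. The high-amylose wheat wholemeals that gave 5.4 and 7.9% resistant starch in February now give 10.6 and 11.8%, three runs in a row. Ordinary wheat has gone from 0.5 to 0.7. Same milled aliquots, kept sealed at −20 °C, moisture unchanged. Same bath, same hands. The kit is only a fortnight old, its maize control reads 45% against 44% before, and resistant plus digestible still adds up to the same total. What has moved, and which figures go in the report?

My best bet is the new kit's lot of pancreatic amylase. The unchanged total means starch has shifted between fractions. Lots with the same labelled activity can differ twofold on wheat wholemeal while the maize control barely moves, so 45% doesn't clear the kit. Something in wholemeal may hinder certain lots, but that is unproven.

I'd check these in order:

- Compare the amylase lot numbers. Run all three wheats and the control with old and new enzyme over several runs, keeping other reagents identical. If the old lot restores February's values, you have the cause. With no old enzyme, reassay everything you need to compare with one lot.
- The recipe may have changed. Compare the inserts for stock concentrations and incubation time, and correct your dilutions, especially the amyloglucosidase in the digest.
- Mixing may be gentler, even in the same bath. If both lots read high, check stroke rate and tube orientation.

Neither set is demonstrably right. Unless you find a procedural error, report both with dates and lots. Don't average them or apply one correction factor, since your flours shifted by different proportions. Claim only what both support: the ranking holds and both high-amylose wheats far exceed ordinary wheat, but the ratio between those two is about 1.5 in one set and 1.1 in the other.

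From now on, reserve one amylase lot per comparison, include an ordinary and a high-amylose wholemeal in every run, and overlap lots.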